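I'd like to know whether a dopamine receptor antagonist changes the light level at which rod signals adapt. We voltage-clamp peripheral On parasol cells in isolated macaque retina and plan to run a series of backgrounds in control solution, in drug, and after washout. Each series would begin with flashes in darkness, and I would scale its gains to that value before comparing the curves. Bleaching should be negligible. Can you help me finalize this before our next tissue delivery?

Anchor all three series to a repeated background near 0.05 isomerizations per rod per second (R*/rod/s), and record darkness only before the tissue's first background. In the dark, a circuit nonlinearity reduces weak responses and keeps gain a little beneath its maximum. Exposure seems to diminish this effect, with no need for bleaching. Your second and third dark values could thus be inflated, lowering those curves and imitating a drug effect. Recovery is too poorly characterized to prescribe a safe wait.

Begin with an unexposed piece and check spiking before breaking in. A sensitive cell fires about 4–5 spikes to 0.001–0.002 R*/rod. Record dark currents at several flash strengths, then go straight to the reference. Its level is a practical choice, so confirm that responses there scale linearly.

Run the test backgrounds with 10 ms flashes at one per second, scaled to evoke comparable responses below saturation. Insert the reference after each, keeping its flash unchanged. For every trial, remove the preflash baseline and divide the response by flash strength. Use this gain to judge settling, which takes seconds in dim light, and wait for a reference plateau after brighter steps.

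Within each solution, omit stretches where reference gain moves persistently beyond its trial-to-trial uncertainty. Between solutions, the drug itself may alter reference gain, so use washout and drug-free recordings of equal length to distinguish that from rundown.

Fit each condition with G = Gmax/(1 + I/I0), where I is the background, estimating Gmax freely. Your answer is the change in I0, the background that halves gain. Expect control values of roughly 0.1 R*/rod/s.

Present reference-normalized curves alongside absolute gains. If you also scale to darkness, use the initial value, give its flash strength, and expect the dimmest control points to slightly exceed one. To examine the drug's action on dark gain itself, use separate pieces that have seen no background.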